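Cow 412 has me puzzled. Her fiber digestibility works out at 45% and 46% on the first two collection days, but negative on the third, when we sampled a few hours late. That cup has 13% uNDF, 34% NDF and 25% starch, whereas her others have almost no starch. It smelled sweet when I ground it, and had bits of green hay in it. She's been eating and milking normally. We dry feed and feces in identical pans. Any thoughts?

That cup almost certainly holds feed, probably from a pan mix-up. The 25% starch, sweet smell and green hay all fit TMR, and sampling late wouldn't produce them. Comparing feed with feed gives a digestibility near zero, which can easily come out negative.

- Compare its numbers with your TMR analysis. A close match settles it.
- Check the feed cups from that drying batch for one that looks like feces, with high uNDF and almost no starch. If you find one, recalculate anything that used it.
- If you can't trace her sample confidently, rerun any retained feces, or use her first two days and record the exclusion.

Cow 412 sounds fine. Numbered pans and separate oven shelves for feed and feces should prevent a repeat.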